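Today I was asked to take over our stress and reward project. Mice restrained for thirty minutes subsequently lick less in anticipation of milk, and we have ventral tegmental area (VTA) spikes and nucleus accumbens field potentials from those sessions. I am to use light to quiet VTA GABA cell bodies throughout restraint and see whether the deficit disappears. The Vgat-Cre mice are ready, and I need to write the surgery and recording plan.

The opsin matters most. My instinct is eArch3.0 for its big currents, but currents measured elsewhere cannot tell me what lasts in this circuit. Arch inhibition can ebb here within a minute, so I could leave most of the restraint barely affected and wrongly dismiss these neurons. eNpHR3.0 can last the full thirty minutes, so I will use it. The evidence is modest and other labs have had mixed outcomes, which means checking it myself.

I will inject Cre-dependent AAV5-eNpHR3.0 into both sides of the VTA, about 0.5 µL per site, and wait at least four weeks. I will start with continuous 532 nm light at about 10 mW through 200 µm, 0.22 NA fibers. Fluorophore-only mice get equal power and duration. Less power would mean less heating, but I would have to confirm persistence again.

In optrode pilots, I will find responsive units with one-second pulses separated by ten seconds, keeping those whose decrease beats 95% of the differences from shuffled light-on and light-off bins.

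Passing that test says nothing about duration, so next comes a full session of light. For each bin I will calculate 100 × light-on activity / light-off activity, taking both during restraint because stress shifts firing. I need bins of seconds through the first minute and minutes thereafter, or fading could vanish into the average. I will run Bonferroni-corrected one-sample tests against 100% and check that the last bins are about as low as the first. A climb toward 100% means escape.

Reduced 2–7 Hz accumbens power during restraint would support the spike data, though I should not expect it during exploration of a familiar arena. Since licking is tested afterward, I will keep recording past light offset, given possible chloride loading and rebound.

Even success would not show complete silencing. Terminals, other cell types or longer sessions would each need a fresh pilot.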